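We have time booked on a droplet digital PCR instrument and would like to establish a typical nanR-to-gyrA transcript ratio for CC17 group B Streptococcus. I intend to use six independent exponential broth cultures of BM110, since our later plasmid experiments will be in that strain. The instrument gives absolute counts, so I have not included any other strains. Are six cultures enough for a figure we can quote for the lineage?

The usual approach is to replicate one tractable strain until the estimate is tight, but here that gives a precise value that is too low for CC17. Absolute counting cannot make the source strain representative. BM110 accepts plasmids easily because it has no SagCOH1II restriction-modification system. Around nine-tenths of the lineage has that system, and its methylation upstream of nanR raises the amount of transcript.

Spread your effort across strains. Test the available CC17 isolates for SagCOH1II by PCR, including COH1 as a known positive. Then treat their genomic DNA with Cfr13I at 37°C for 1 h. Protection confirms methylation, and BM110 DNA, which is cut, shows that the enzyme works.

Grow replicate cultures of COH1, several other carriers and BM110 to one OD600. Divide nanR copies by gyrA copies for each culture, and summarize carriers and noncarriers separately. Keep the BM110 ratio as the starting value for your plasmid experiments, and quote the carrier ratio, with its spread, as typical of CC17.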